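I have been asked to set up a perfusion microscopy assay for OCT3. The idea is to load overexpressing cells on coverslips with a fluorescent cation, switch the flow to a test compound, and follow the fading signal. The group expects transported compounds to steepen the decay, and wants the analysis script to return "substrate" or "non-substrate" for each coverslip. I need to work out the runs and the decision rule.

What stands out is that the script has only one way to recognise a substrate, which is faster fading. This is counterflow under a microscope, and a second substrate can slow release too. Sumatriptan roughly doubles dobutamine retention in HEK293 cells overexpressing OCT1, even well below its uptake Km. Inhibited export through the transporter is the likely cause. I have a different transporter and probe, so I take that as a reason to check my pairs.

My best bet is to measure release in a way that shows either direction. I will start with 1 µM probe for 60 minutes and two washes in 37 °C buffer, then perfuse matched coverslips with buffer alone or with 10 µM compound. I need a time-zero image to confirm equal loading, frames within the first minute to catch early loss, and readings at 2, 5 and 10 minutes. The script will subtract background and divide treated signal by buffer signal at each time. It must keep ratios above one.

I also need empty-vector cells, with loading adjusted until they start at a similar level. For both lines, with and without compound, I will measure probe in the cells and in collected buffer at 0 and 2 minutes. If only the expressing cells release more slowly, the effect needs OCT3, although OCT3 might merely be admitting the compound. If both lines slow down, I should look to another route.

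The decision rule is the biggest change. Faster release that depends on OCT3 can be read as trans-stimulation. Unchanged or slower release cannot exclude transport. For those compounds I will first try direct uptake, exposing both lines to the compound, washing, and measuring it in extracts by mass spectrometry.

The script will therefore return "faster", "unchanged" or "slower", and I will call nothing a non-substrate until I have its own uptake data.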